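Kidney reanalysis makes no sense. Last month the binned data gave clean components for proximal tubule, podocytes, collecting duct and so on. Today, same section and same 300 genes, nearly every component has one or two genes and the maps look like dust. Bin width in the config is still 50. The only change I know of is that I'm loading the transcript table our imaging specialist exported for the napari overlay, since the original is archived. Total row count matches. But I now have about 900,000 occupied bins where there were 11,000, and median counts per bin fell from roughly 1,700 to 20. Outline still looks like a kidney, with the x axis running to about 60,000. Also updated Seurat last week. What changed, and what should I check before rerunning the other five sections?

The exported coordinates are almost certainly in pixels rather than microns, as you'd want for a napari overlay. You have about 82 times as many bins, meaning each is about nine times narrower. Your 50 now spans roughly 5.5 µm, implying about 0.11 µm per pixel, and 60,000 pixels would be a plausible 6.6 mm. With only 20 counts per bin, genes barely co-occur, so components collapse onto individual genes.

Ask your imaging specialist for the exact pixel size or transform, including any flip or offset, since my estimate is only approximate. Convert the coordinates back to microns and rerun this section. You should recover about 11,000 bins, a median near 1,700 and the familiar components. Small differences are expected if the grid origin moved. If the transform is unavailable, retrieve the archived table and compare coordinates for matching transcripts.

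Seurat is unlikely to explain this. Only if the bin statistics recover and the components don't would I check the assay, layer and normalisation, or try the old version.

Check the units of each of the other five tables before converting, because any originals will already be in microns. It's worth making the script stop when tissue width or median counts per bin fall outside a sensible range.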